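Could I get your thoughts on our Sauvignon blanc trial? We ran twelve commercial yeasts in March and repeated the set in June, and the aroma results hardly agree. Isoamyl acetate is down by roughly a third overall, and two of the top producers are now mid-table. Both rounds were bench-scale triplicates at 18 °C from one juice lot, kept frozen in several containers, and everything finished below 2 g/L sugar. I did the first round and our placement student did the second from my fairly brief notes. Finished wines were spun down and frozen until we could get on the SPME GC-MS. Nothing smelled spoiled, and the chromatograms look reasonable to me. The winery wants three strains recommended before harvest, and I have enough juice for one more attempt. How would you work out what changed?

My first suspect is sample handling or the GC-MS run, followed by aeration, so I'd check those before using any juice. A uniform loss or calibration shift wouldn't reorder the strains, though, so also check whether those two moved by more than their triplicate scatter.

- Isoamyl acetate is easily lost through warm centrifugation, large headspace, plastic tubes or leaving finished ferments standing. Compare handling and storage times, and in future spin cold and freeze in well-sealed glass with just enough expansion room.
- SPME response shifts with fibre age and extraction conditions, and drift can change rankings if samples run in strain order. Compare standards, internal standard areas and injection order. Use one fibre, randomised injections and ideally a deuterated internal standard.
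- Inoculation or aeration may have differed. Rehydration, pitch rate, nutrients and oxygen all affect esters in strain-dependent ways, as can ageing of opened yeast packets. Have the student walk you through what they did, including shaking and fill volume, then write a full protocol together. In small vented vials, shaking can lower acetate esters and widen replicate scatter, probably through oxygen uptake. That may not hold in your vessels, so if agitation differed, run one strain both ways alongside the last attempt.
- The juice containers may have differed in solids or nitrogen, particularly if poured while partly thawed. Compare sugar, assimilable nitrogen and turbidity in any retained juice.

The quickest test is to run retained March and June wines together in one randomised sequence with fresh standards. If the gap disappears, it was probably analytical, although the March wines may have lost some ester in storage. If it persists, the wines really differ. Different lag times or fermentation rates would then point to yeast preparation, juice or aeration (shaking tends to speed fermentation). Matching curves would favour losses after fermentation, though they can hide the effect of different fills if both rounds were shaken.

For the last attempt, fully thaw and pool the juice, use fresh yeast at 25 g/hL, keep the vessels equally filled and unshaken, and harvest each ferment at the same interval after dryness. Run all twelve in triplicate with one operator and analyse them together.

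If time runs out, recommend the three with the best results relative to each round's mean, and call them provisional. Include acetic acid and a blind sensory assessment in that choice, since Sauvignon blanc character depends heavily on thiols that routine SPME misses.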